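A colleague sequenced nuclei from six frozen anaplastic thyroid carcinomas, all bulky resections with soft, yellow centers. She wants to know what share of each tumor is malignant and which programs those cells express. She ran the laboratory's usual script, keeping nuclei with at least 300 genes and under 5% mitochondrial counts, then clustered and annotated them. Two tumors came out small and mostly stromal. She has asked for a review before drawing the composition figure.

The figure should wait, because the 5% filter may have discarded most of those two samples. Nuclei lack mitochondria, but tissue dying inside the patient can yield mitochondria-rich nuclear profiles with good RNA. The missing malignant cells may be among them.

Return to the unfiltered counts, correct ambient RNA, remove doublets and apply floors near 500 UMIs and 300 genes. Compute 100 × mitochondrial UMIs / total UMIs, and discard only nuclei above about 50%. That ceiling rests on little evidence, so tabulate each tumor's losses at 5%, 10% and 20% too.

Run SCTransform, regressing out mitochondrial percentage, and cluster. Label any high-mitochondrial cluster separately, subcluster it, and examine lineage markers, proliferation and inferred copy number.

Then establish where the damage happened. A RIN of at least 7 and adequate counts argue against degradation. Cleaved caspase-3 staining in adjacent sections is stronger evidence, since it involves no nuclear isolation. Keep supported populations, remove low-complexity clusters without a lineage, and report composition with and without the recovered nuclei.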